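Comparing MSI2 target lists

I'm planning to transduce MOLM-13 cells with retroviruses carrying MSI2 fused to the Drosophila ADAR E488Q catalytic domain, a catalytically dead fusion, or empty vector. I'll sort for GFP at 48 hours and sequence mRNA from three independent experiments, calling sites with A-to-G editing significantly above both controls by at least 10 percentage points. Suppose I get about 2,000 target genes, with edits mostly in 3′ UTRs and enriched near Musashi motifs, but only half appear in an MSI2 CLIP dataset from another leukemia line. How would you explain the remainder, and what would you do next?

The two lists should overlap only partly. The lines express different transcripts, and CLIP captures a moment of binding, with biases from crosslinking, abundance and peak calling. Editing accumulates over many hours and requires a suitable adenosine nearby. Against that background, 50% is reasonable agreement.

Could the remainder be stray editing by the hyperactive domain? Neither control measures that directly, but explaining 1,000 genes would require untargeted edits to recur at the same sites and clear your threshold. That requirement and the motif enrichment favour MSI2-directed editing, although the shared genes could be supplying much of the enrichment.

Next, restrict the comparison to genes well expressed in both lines, then examine the editing-only group separately for Musashi motifs and subthreshold CLIP signal. Confirm a representative handful by endogenous MSI2 RNA immunoprecipitation in MOLM-13, adding an active deaminase-only control if that group lacks motifs.

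I would keep the remainder as probable MSI2 targets, mostly reflecting differences in cell line and method.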